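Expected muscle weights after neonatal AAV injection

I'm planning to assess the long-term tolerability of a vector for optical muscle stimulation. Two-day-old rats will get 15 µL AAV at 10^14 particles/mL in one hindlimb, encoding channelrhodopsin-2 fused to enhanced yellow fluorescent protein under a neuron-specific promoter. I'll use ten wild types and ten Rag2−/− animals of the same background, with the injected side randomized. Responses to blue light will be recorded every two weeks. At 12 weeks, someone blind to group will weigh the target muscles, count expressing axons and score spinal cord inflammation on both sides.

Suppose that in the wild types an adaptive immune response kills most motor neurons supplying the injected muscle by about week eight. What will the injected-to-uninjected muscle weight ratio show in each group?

A weight ratio relies on denervated muscle shrinking while the opposite limb stays healthy, so I ask whether both hold after neonatal injection. By week eight the muscle is well developed, and four further weeks allow marked atrophy, compounded by missed growth. Surviving axons can sprout, but they are unlikely to compensate fully when most motor neurons have died.

This is a large dose for a pup, so some vector could reach the opposite side. To erase the difference, however, it would have to cause comparable neuron loss there. Local exposure should be far higher on the injected side, and your bilateral histology will reveal appreciable spread.

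Could the fluorescent tag be the antigen? It could, which matters for blaming channelrhodopsin specifically, but the muscle is denervated whichever part of the fusion is attacked.

I expect a wild-type ratio clearly below one, roughly 0.4 to 0.7 depending on neuron survival and sprouting, alongside fading light responses, fewer expressing axons and inflammation mainly on the injected side. Rag2−/− rats lack mature T and B cells, so their ratio should stay near one, with expression and responses retained.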